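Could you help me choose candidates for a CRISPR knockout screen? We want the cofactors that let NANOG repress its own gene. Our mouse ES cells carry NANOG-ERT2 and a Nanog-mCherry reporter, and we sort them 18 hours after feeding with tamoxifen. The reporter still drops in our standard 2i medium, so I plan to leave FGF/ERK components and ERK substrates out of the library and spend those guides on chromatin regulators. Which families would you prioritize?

Keep the FGF/ERK genes for now, because 2i cannot exclude them. With CHIR99021 present, phosphorylated ERK (pERK) reappears around 8 hours after feeding despite 1 µM PD0325901, with or without tamoxifen. That covers over half your assay. PD alone in serum/LIF holds pERK down and eliminates the autorepression seen in 2i. Labs differ on this, so check your line before ordering.

1. Adapt cells for two passages or more to serum/LIF with 1 µM PD, your decisive condition. Run no inhibitor, 3 µM CHIR, both drugs, and your usual 2i alongside.
2. Blot pERK and total ERK at 1, 4, 8, 12, 16, and 24 hours, with PD and 2i on one membrane.
3. Confirm induction in each medium. Calculate 1 − (tamoxifen/vehicle) from background-subtracted mCherry medians, using at least three biological replicates.

If repression disappears with PD alone but persists where pERK rebounds, prioritize ERK substrates, include Fgfr2 as a positive control, and screen in serum/LIF. Drop the pathway only if repression survives 18 hours of verified suppression.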